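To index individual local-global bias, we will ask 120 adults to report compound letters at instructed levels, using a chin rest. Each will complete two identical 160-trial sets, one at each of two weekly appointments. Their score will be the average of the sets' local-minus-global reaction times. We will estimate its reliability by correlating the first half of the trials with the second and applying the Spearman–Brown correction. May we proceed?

Review: Viewing distance can shift this bias, but the chin rest holds it steady.

A split-half offered for a personal characteristic usually troubles me more. When both halves inherit the same circumstances, their agreement exaggerates what would recur. That is probably why directed letter bias can outscore undirected matching internally, yet retest at 0.3–0.4 when matching may approach 0.7.

That inflation needs the halves to share a session, and yours fall a week apart. Their correlation is already a retest correlation, so day-to-day changes will lower it as they should. It may be modest, but it will be a fair estimate. Proceed as planned, reporting the correlation h and using 2h/(1+h) as the reliability of the two-appointment average.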